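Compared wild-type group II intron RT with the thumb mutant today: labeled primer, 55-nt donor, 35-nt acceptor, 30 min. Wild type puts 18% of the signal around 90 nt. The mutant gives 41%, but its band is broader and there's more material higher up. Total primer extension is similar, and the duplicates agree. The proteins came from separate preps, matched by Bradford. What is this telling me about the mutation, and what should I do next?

My best bet is that the mutant switches more readily and less precisely. The 90-nt band fits donor plus one acceptor, and the higher material is probably repeated switching. Extra non-templated nucleotides at the junction would explain the breadth, as would entry at varying positions on the acceptor. But jumps into the middle of a second donor can also give about 90 nt, so 18% and 41% may overstate switching to the acceptor. I wouldn't assign the twofold increase to the mutation yet, either. Bradford doesn't measure active enzyme, and similar extension at 30 minutes may only mean that both reactions have plateaued.

Next, run both proteins with and without acceptor on a long, hot denaturing gel. Repeated switching should give acceptor-dependent bands near 125 and 160 nt. If long products persist without acceptor, suspect switching onto a second donor (near 110 nt from its end, shorter from inside), free primer initiating at a template end, cDNA fold-back, or RNA carried over in the prep. An A260/A280 well above 0.6 points to nucleic acid contamination, which a high-salt wash and heparin column should reduce. Treat samples with NaOH and neutralize before loading, since surviving RNA hybrids can also smear upward.

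Then compare purity by SDS-PAGE and run a time course, say 0.5, 2, 5, 15 and 30 minutes, at half, normal and double enzyme. Quantify everything at 90 nt and above as a fraction of cDNA that reached at least the donor end, treating this as an upper bound on acceptor switching. If the mutant still wins when donor copying rates are matched, the effect is probably real. If extra wild type reproduces the pattern, the difference is active concentration. Confirm with a second pair of preps made side by side, because your duplicates only test the assay.

Look closely at the 55-nt band in the no-acceptor lanes too, as a longer ladder just above it would indicate more non-templated addition. Don't rely on a 3′ block to stop donor-to-donor switching. Should the broad band remain unexplained, or 90-nt product appear without acceptor, cut out and sequence the longer bands from both complete reactions, amplifying without an acceptor-specific primer. That will distinguish added bases from internal entry and show what share to credit to the acceptor.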